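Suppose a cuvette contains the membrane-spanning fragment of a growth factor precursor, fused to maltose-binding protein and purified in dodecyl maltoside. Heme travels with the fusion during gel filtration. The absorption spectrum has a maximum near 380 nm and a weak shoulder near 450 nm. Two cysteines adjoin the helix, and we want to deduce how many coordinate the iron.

Begin with additive absorbances. Let f be the fraction of bound heme with two thiolates, and assume the remainder has one. For heme concentration c and path length l,

A(λ) = cl[fε₂(λ) + (1 − f)ε₁(λ)].

The two-thiolate absorptivity ε₂ peaks near 370 and 450 nm, while ε₁ peaks at 370–385 nm.

Mutating a ligand drives f toward zero. Detergent can also lower f, without changing c. Thus coelution cannot certify an intact site. Moreover, at equal heme concentration, the difference between wild type and mutant is clf(ε₂ − ε₁), which vanishes if detergent has already removed the ligand.

It follows that we must vary detergent before interpreting mutations. Split the membranes between fresh Triton X-100 (1% to solubilize, then 0.1%) and dodecyl maltoside (2%, then 0.2%). Subtract matching blanks, compare mutants wherever the split band is best preserved, and report both spectra. Verify thiolates by electron paramagnetic resonance.

Little evidence shows how often f depends on detergent, so each protein needs this check. Its value in native membranes remains unknown.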